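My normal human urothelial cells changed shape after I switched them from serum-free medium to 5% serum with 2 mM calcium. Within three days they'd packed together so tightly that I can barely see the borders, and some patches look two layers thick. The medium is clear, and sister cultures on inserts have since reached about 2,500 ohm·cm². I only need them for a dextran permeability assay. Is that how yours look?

That's just how they should look. In low-calcium, serum-free medium, normal human urothelial cells grow as a monolayer with distinct, bright borders. Serum and 2 mM calcium make them differentiate, form tight junctions and stratify, so the borders fade and thicker patches appear. Your 2,500 ohm·cm² is well above the 500 to 1,000 commonly taken to indicate a tight barrier, so go ahead with the assay on the inserts.

Until then, keep them in the same medium and feed every two to three days. Measure TEER on the day, at a consistent temperature, and distribute the inserts so that your groups start with similar values. Three per condition is a sensible start.

I'd use 4 kDa FITC-dextran at 1 mg/ml in the upper chamber, with 0.5 ml above and 1.5 ml below for 12 mm inserts. Make it up in warm phenol red-free medium or HBSS, keeping calcium at about 2 mM so the junctions stay closed, and let the cells settle in that buffer for 30 minutes beforehand. Incubate at 37°C in the dark and take 100 µl from below at 0, 30, 60, 120 and 180 minutes, replacing the volume each time. Read at about 490 nm excitation and 520 nm emission against standards in the same buffer. Apparent permeability is the transfer rate, corrected for sampling, divided by the product of membrane area and starting concentration.

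With a barrier this tight, expect readings close to background. Include a cell-free insert and one opened with 5 mM EGTA in calcium-free buffer on both sides, to show that you can detect a leak. If you need to resolve small differences between tight cultures, run for longer or use sodium fluorescein, which is smaller.

Pipette against the insert wall and recheck TEER at the end, since one scratch from a tip can pass more dextran than the whole intact sheet.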